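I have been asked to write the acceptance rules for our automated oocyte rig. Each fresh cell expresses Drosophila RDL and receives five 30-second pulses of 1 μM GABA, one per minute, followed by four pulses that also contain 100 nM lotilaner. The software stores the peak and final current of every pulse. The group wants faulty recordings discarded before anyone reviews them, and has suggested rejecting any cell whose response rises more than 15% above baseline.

That rule would discard good cells. It assumes that a slow antagonist can only leave the current alone or reduce it, but an allosteric antagonist can potentiate on first contact. When lotilaner arrives with low GABA on unexposed fly RDL, I should expect a first peak near 130% of control, sagging to slightly above control by 30 seconds. Only later peaks fall, to about 70%. The filter would preferentially keep cells with unusually little overshoot.

I will therefore judge stability from the five drug-free pulses. For each drug pulse, I will report peak and final current as 100 × test current / corresponding current in the last control pulse. I won't average across pulses, since the rise and fall would partly cancel.

To check the rig itself, I will request separate cells with fipronil, which should inhibit from the first pulse, and with chirally pure inactive enantiomer, which should stay within about 10% of control. The evidence for the overshoot is narrow, so if we change drug, receptor or concentrations, I will inspect first pulses again before setting limits.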